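Can a routine procedure make a molecule that you never asked for? Extract the pollutant 6'-OH-BDE 100 with hot, pressurized solvent, and some of it changes, probably by rearranging. It leaves the chromatography column early, so an analyst watching only the usual position may declare contaminated sediment clean.

Digest transfer RNA into its building blocks, and certain modified uridines turn up partly as something heavier, probably made during cleavage. Count only the expected form and you come up short. The chemistries differ, but each supposedly single-purpose step has more than one outcome.

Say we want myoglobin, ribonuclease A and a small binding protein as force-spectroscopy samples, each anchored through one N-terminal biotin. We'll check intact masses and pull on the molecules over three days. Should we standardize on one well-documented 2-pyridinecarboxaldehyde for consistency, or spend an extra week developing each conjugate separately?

Standardizing assumes that labeling, like that extraction or digestion, has one outcome whatever we feed it. Our extra form would be protein biotinylated elsewhere. Those analysts can search for their extra peaks and count them in. Ours may hide inside the expected peak, inflating the yield while we pull along the wrong axis.

Take the week. Selectivity and stability vary by protein and reagent, and limited evidence shows that these aldehydes can attach persistently at neither terminus nor lysine. One biotin is therefore no proof of position. Screen several reagents per protein, dialyze cold for 24 hours, and map sites wherever double labels remain. Then pick by how much single, terminal biotin survives three days of dialysis at working temperature.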